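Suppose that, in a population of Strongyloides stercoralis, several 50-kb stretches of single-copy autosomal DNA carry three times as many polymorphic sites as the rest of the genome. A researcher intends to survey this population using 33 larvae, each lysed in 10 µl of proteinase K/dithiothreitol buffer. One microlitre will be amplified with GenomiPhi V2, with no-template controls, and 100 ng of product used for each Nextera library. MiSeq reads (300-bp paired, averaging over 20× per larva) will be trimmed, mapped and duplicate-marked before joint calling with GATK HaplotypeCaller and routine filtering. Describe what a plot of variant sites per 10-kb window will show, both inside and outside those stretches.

Let's imagine that we finish with a misleading plot despite clean no-template controls. Those controls tell us about reagent contamination, but nothing about how evenly the worm DNA was copied, so we work back to the amplification. Phi29 favours some regions over others, and deeper coverage can yield more calls. Could that invent peaks or bury the real ones?

To fake a threefold peak, we would have to miss about two-thirds of the variable sites across most of the genome. To erase one, we would need a similar loss inside the stretch. But detection levels off once depth is adequate, so going from 20× to 60× adds few sites. We are also calling jointly across 33 larvae, and a shared variant missed in one can be found in another. Consistently poor amplification, perhaps in extremely AT-rich sequence, may depress some windows, but is unlikely to reshape the whole plot.

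Next we ask whether using a tenth of the lysate loses alleles. A larva has hundreds of cells, so we transfer roughly dozens of genome copies or more. That is little DNA by mass, and some heterozygotes will be missed, but both alleles will usually be represented. Phi29 also proofreads, and its scattered errors mostly appear in too few reads to pass calling. Because the stretches are single-copy and autosomal, collapsed repeats and sex-linked depth differences don't explain them either.

So we should see a fluctuating baseline, with each stretch standing out as about five adjacent windows at roughly three times that level. If the background were 20 sites per window, for example, those would hold about 60, with intermediate values where windows straddle an edge. A few poorly covered windows will dip, which we can check against callable bases, but the raised blocks will reflect real polymorphism.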